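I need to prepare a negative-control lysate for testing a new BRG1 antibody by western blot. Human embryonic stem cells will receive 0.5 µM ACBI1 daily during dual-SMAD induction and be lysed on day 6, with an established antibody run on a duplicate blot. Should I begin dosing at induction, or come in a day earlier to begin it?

Giving a degrader together with a differentiation signal makes me pause, because cells can choose their path before the loss takes hold. That probably explains why a day 0 start misses the neural crest that appears with a day −1 start. My two schedules may well give different mixtures of cells.

To mislead me, though, that difference would have to bear on my conclusion, and I am concluding nothing about fate. I only want to know whether a band disappears when BRG1 does. Either schedule removes the protein long before lysis.

I will begin at induction, harvest treated and DMSO wells on day 6, and load equal protein for both antibodies.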